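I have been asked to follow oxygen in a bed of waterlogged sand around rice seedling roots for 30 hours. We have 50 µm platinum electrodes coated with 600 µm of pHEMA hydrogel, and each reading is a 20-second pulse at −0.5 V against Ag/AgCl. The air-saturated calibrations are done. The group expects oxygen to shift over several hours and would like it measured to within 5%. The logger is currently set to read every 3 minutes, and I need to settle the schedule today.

Each point will come from reducing oxygen at the platinum, after which more diffuses in through the gel. My instinct is to wait for that refill and read again, but replenishment does not ensure stability. Under thick pHEMA, pulsing itself can raise the current magnitude, by around two-thirds in a day at 2-minute spacing against a few percent hourly. I could mistake that for oxygen released by the roots.

So I need to limit the total number of pulses. With drift k per pulse, duration T and tolerance E, the interval must be at least kT/E. Taking k as 0.1% gives 0.1 × 1,800 / 5 = 36 minutes. The present setting would deliver 600 pulses and add perhaps 60%. This coating needs nearly 40 minutes to register 90% of a step anyway, so I will default to hourly readings and consider 40 minutes if the group needs more points.

That k rests on thin evidence from one design, so I will check it.

1. I will run at least three sensors hourly and three others every 40 minutes for all 30 hours, in protein-free buffer at constant oxygen and temperature.
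2. I will average the last 5 seconds of each pulse and regress the magnitude against time.
3. I will calculate k = 100 × slope × interval / initial magnitude. Agreement between groups would support counting pulses.
4. If drift or spread is excessive, I will lengthen the interval. Heavily pulsed sensors diverge, so a shared correction would serve me badly.
5. I will compare air-saturated readings before and after the rice run. A gain suggests pulsing drift, and a loss suggests fouling.

Since those effects can cancel, I will also test fouling separately, pulsing sparsely in water from the sand bed alongside a buffer control.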